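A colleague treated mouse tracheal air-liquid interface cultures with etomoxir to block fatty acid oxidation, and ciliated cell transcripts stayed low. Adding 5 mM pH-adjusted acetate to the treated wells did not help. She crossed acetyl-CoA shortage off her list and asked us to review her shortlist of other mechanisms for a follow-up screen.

Failed rescues arise when the hypothesis is wrong, but also when the supplement itself blocks differentiation. Acetate can do that at this dose, possibly through feedback on fatty acid oxidation, even while supplying acetyl-CoA. Her shortlist is therefore premature. Before measuring metabolites, she should score differentiation with acetate alone and, if it suffers, retry at a harmless dose. Separately, she should inhibit SLC25A1 or ATP citrate lyase to restrict cytosolic acetyl-CoA. This can reduce ciliation, but labs disagree, so she should confirm depletion in her cultures and try knockdown or BMS-303141 before accepting a null.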